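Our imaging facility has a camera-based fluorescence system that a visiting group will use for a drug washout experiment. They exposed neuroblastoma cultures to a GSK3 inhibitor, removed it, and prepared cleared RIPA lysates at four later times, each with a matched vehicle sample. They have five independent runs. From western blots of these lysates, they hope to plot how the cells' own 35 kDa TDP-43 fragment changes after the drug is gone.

A band's brightness depends on both the amount of protein and how well the antibody detects that particular form. For the fragment, camera counts can be written as

C = t(aF + b) + e,

where t is exposure time, a is antibody sensitivity, F is fragment amount, b is membrane background and e is noise. Background subtraction leaves taF plus an error. At equal exposure and loading, the treated-to-vehicle ratio is therefore

R = (taF for treated + error) ÷ (taF for vehicle + error).

When taF dominates, t and a cancel and R gives the true change. When a is too small, R compares two errors, and neither suppression nor recovery emerges. Extra time points cannot repair this. Increasing t also magnifies uneven background, so the useful term to change is a.

A bright 43 kDa band does not establish that a is adequate. Proteintech 10782-2-AP can show that band yet miss the basal fragment, although its immunogen overlaps it. This can hide the loss of over half the fragment under GSK3 inhibition. The procedure follows from these points.

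1. Begin with Abcam ab57105. Its advantage is unexplained and not seen consistently across laboratories, so test both antibodies with vehicle lysate on this camera.
2. Resolve samples on 4–12% gels, keeping matched pairs together, and wet-transfer to PVDF. Probe at 1:1,000 overnight at 4°C, then add near-infrared anti-mouse secondary.
3. Confirm that well under half the vehicle fragment signal would still be quantifiable. If the band is absent, question the antibody first.
4. Take short and long exposures. Read each band from unsaturated raw pixels, exclude flare from 43 kDa and subtract nearby background.
5. Plot fragment/loading control, fragment/full-length and full-length/loading control relative to time-matched vehicle. Similar fragment curves make a normalisation artefact less likely.
6. With spare cultures, check identity by knockdown. Staurosporine should strengthen a caspase-generated band, and Q-VD-OPh should weaken it.

Because F represents soluble fragment, the curve alone cannot separate cleavage from clearance or aggregation.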